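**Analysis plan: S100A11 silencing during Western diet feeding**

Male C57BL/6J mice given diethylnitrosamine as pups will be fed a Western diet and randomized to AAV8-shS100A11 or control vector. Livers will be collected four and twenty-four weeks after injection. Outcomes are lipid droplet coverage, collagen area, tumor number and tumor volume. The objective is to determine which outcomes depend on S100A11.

At both collections, we will immunoblot liver S100A11 and S100A10 with paralog-specific antibodies and compare against controls. Sustained knockdown can deplete S100A10 protein, which qPCR and brief cultures miss, potentially overstating fibrosis improvement and concealing tumor protection. Because evidence is limited, we will verify this locally.

If S100A10 declines, we will add a depletion-matched S100A10-only knockdown arm to establish whether steatosis rises or falls, a point on which laboratories conflict. Its effect will not be subtracted. Outcomes will be attributed to the treatment unless S100A10 is preserved or restored.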